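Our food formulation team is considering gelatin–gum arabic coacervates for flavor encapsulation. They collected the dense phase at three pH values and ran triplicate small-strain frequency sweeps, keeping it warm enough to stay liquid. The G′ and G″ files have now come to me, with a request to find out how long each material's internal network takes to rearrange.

Most people would find where the moduli intersect and take the reciprocal of that angular frequency. I can't assume that works, because a coacervate may also relax through quick conformational changes. When their viscosity contribution passes roughly a quarter of the network's, the intersection mostly reflects them. On paper, equally viscous modes at 20 and 600 ms cross just once and give about 21 ms.

Instead, I'll run a joint two-mode fit of G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], converting hertz to rad/s first. Both curves get the same nonnegative viscosities ηᵢ and times τᵢ, with error weighting and varied initial guesses. The slower time is what the team needs, provided its reciprocal lies within the sweep. I'll attach bootstrap intervals, the faster time and the viscosity ratio.

I don't know whether this material needs two modes, so I'll compare residuals and AIC against a one-mode fit. Gelatin is also polydisperse. If the spectrum turns out broad, I'll explain that there may be no single rearrangement time.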